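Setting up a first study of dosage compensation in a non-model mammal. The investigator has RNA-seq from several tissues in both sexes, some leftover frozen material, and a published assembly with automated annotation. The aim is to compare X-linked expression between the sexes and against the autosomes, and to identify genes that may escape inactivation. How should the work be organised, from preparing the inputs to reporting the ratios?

Establish which genes are X-linked first, and save most of the frozen material for validation.

1. Confirm X scaffolds by synteny and, ideally, male versus female DNA coverage in windows across the genome. A male assembly can hide Y sequence inside the X or autosomes, mimicking male-biased expression. Set aside blocks with normalised female depth below about 30% of male depth as candidate Y, and confirm by male-specific PCR. This cutoff misses some Y. Treat pseudoautosomal genes separately, masking their Y copies.
2. Check the annotation for XIST and confused X/Y gene pairs, then verify each sample's sex from expression.
3. Align with STAR, count with featureCounts, and normalise on autosomal genes.
4. Estimate female to male ratios per tissue with DESeq2, including batch. Compensated genes should sit near one.
5. Calculate median X to autosome TPM ratios per animal and tissue. Repeat at several cutoffs, such as 0.1, 1 and 5 TPM, because filtering can change the conclusion.
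6. Treat consistent female bias as suggesting escape. For direct evidence, sequence DNA from the females and count RNA alleles at heterozygous sites, correcting mapping bias with WASP. Inactive X expression above 10% of the total is a common threshold.

The allelic test requires strongly skewed inactivation, since mosaic tissue looks biallelic regardless. Check skew first, and if it is weak, use the frozen tissue for single-nucleus RNA-seq or promoter methylation. In a marsupial, expect paternal inactivation and RSX instead of XIST.

Report both ratios by tissue with bootstrap confidence intervals and numbers of animals and genes, listing candidate and allelically supported escapees separately.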